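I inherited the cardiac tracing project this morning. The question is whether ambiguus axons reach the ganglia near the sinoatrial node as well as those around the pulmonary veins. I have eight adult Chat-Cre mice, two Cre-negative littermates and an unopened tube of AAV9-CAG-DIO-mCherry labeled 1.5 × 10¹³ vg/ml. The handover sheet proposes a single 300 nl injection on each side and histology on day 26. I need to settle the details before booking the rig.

I'll begin with the arithmetic. Genomes delivered equal vg/ml times nanoliters times 10⁻⁶, so the sheet implies 4.5 × 10⁹ per side. That worries me because the target lies in the ventrolateral medulla, where AAV has been reported to cause sudden toxicity after two to three weeks. Day 26 falls beyond that window, and a lively mouse on day 3 would tell me nothing about it.

So I'll dilute tenfold, putting 1 µl of virus into 9 µl of cold sterile PBS for 1.5 × 10¹² vg/ml. I'll also replace the large bolus with three 50 nl injections, stepping about 300 µm along the rostrocaudal axis to catch the scattered cardiac cells. Each gets a five-minute wait before I lift the pipette. The total becomes 2.25 × 10⁸ vg, a twentieth of the proposed dose per side. Right-sided injections should label cardiac ganglia, though my map will then describe only the right nucleus.

I can't call that dose proven safe, as neither the cause nor a threshold is known. Two mice will go first and stay the full 26 days. I'll agree on humane endpoints with the vet, then weigh them and watch their breathing and activity daily, with extra care after the first week. If they go downhill late, the others get less.

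After perfusion I'll section the atria, amplify mCherry with an antibody, and locate ganglia with PGP9.5. Heart tissue autofluoresces, so I'll use 0.1% Sudan Black. Support for labeling at this dose is modest and comes from stained sections, so I won't rely on native fluorescence. Dim fibers will send me back to the staining before I reconsider the titer.

I also need to show where the axons originate. I want mCherry in ChAT-positive ambiguus somata, none in the littermates, and none in the dorsal motor nucleus of the vagus, whose own cardiac axons would muddle my map.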